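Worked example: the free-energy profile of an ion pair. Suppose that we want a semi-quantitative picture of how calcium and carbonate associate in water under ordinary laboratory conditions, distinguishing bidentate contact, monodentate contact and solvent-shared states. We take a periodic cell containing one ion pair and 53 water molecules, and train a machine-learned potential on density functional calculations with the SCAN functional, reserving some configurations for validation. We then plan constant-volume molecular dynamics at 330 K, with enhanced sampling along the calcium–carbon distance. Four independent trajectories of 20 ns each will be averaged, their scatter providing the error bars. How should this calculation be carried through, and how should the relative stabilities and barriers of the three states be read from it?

A machine-learned potential reproduces SCAN energies and forces cheaply enough to sample for nanoseconds. Enhanced sampling adds a bias along the Ca–C distance, r, to encourage barrier crossings, and reweighting removes that bias to recover the equilibrium distribution P(r).

The choice of 330 K might seem to compromise a room-temperature picture. However, SCAN water is somewhat overstructured and sluggish at 300 K, and running about 30 K warmer is a customary compensation. Even taken literally, the change raises RT only from 2.5 to 2.7 kJ/mol, and an entropy difference between states of roughly 30–60 J/(mol K) would shift their gap by 1–2 kJ/mol. That is within the likely error of the functional and acceptable for a semi-quantitative profile, so we keep 330 K.

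First, validate the potential on the reserved configurations, covering all three states and the barriers. Equilibrate at liquid density, then sample out to just below half the cell length, which is about 6 Å. Discard the initial period while the bias settles, and confirm that each run crosses repeatedly between states.

Next, reweight each run and calculate W(r) = −RT ln P(r) + 2RT ln r, where the second term removes the geometric growth of spherical shells. Align the four profiles at a common minimum, average them, and report the standard error as the sampling uncertainty.

Expect bidentate contact near 2.9 Å, monodentate contact near 3.4 Å and the solvent-shared state near 5 Å. Confirm these assignments by counting the carbonate oxygens bound to calcium.

For relative stabilities, integrate P(r) over each basin and use ΔF = −RT ln(P₂/P₁). Read each barrier as the height of the intervening maximum above the starting minimum. States within a couple of kJ/mol are comparably stable, while larger differences give the ordering we sought for ordinary aqueous conditions.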